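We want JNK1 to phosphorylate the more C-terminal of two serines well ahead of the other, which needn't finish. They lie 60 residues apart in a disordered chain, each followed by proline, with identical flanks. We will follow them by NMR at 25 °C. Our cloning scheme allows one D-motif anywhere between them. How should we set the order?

Put the motif near your chosen site, as you normally would.

Choosing an order by proximity can fail when a flexible tether presents two targets about equally well, because their chemistry then decides. With JNK1, that can happen when both lie roughly 13 to 43 residues downstream of the motif. Serine's advantage over threonine and the flanking sequences then matter far more than spacing.

That requires both sites to follow the motif, and yours will sit on opposite sides of it. Upstream sites react very slowly, probably because the chain must double back, and your other serine has no sequence advantage to compensate.

Insert the motif so that it ends about 18 residues before the C-terminal serine, and leave the acceptors and flanks alone. Labs report mixed results on these rules, so confirm the order from the NMR time course you already intend to record.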